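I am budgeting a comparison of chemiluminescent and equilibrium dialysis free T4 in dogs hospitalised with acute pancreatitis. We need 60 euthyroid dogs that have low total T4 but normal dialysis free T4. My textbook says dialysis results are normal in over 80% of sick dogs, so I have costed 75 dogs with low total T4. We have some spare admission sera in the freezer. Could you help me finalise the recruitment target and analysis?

Your target could be about half what you need. The textbook percentage includes dogs with normal total T4, whose free T4 is nearly always normal. Among your recruits, anywhere from about 40% to over 95% could qualify. The evidence is limited and conflicting, for unknown reasons, so check locally.

1. Ask your laboratory how often dialysis free T4 is normal in sick euthyroid dogs with low total T4. Match the kit, reference interval and illness severity. This matters most for your budget.

2. If it has only pooled figures, estimate p = 1 − f/t, where f and t are the fractions with low free and low total T4. This assumes that low free T4 occurs only with low total T4 and that high results are rare.

3. Recruit 60/p dogs, plus a margin for chance and lost follow-up. Without local figures, state a range of just over 60 to about 150 before that margin. It may not cover mild illness, sighthounds or dogs on thyroid-suppressing drugs.

4. Pilot some sera, handled as the main samples will be. Keep to one laboratory and one thaw, because measurement conditions can greatly change the yield.

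5. Confirm euthyroidism by retesting recovered dogs two to four weeks after discharge. Two low hormone results during pancreatitis do not establish hypothyroidism.

6. Calculate proportions from one admission sample per dog, with exact binomial intervals.

7. Multiply the lower reference limit by the assay's coefficient of variation near that limit. Treat smaller shortfalls, typically within about 1 pmol/L, as borderline.

8. Run both methods on the same aliquot, and report classification agreement alongside Bland-Altman limits. Methods can agree on average while classifying many individual dogs differently, so assume neither that they are interchangeable nor that dialysis is superior.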